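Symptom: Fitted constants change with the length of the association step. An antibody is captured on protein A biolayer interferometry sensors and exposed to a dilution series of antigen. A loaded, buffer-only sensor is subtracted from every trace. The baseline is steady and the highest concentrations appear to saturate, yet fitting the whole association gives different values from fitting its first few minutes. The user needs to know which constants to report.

Curves like these can form when antigen-bound antibody leaves protein A more readily than free antibody does. Binding dominates early, loss balances it later, and eventually the signal drops. Stopping midway produces a convincing but false equilibrium. The reference contains no complexes and therefore understates the loss, however stable it looks.

Withhold both sets of constants until you have done the following.

1. Expose identically loaded sensors to the top antigen concentration, a control protein and buffer. Expose a control antibody to antigen as well.
2. Follow them long after apparent saturation, allowing up to two hours.
3. Overlay the uncorrected traces. Diagnose release if only the cognate pair declines more steeply than the buffer trace, whether or not it passes below it.
4. Repeat the kinetics after covalent immobilization on amine-reactive sensors. Use these values if release occurred. Trust the long capture run only if its shapes and constants match.

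Brief associations with dilute antigen limit the error but may fall short of equilibrium. Only some pairs are affected, and isotype does not identify them.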